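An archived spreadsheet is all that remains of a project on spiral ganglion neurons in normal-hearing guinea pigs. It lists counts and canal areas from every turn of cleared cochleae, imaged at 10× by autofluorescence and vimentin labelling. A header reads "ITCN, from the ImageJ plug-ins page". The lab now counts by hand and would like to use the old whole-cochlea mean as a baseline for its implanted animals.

ITCN detects intensity peaks, so its total D is roughly the manual count N plus a surplus F, probably made up of weak peaks that are not neurons. The UC Santa Barbara version at threshold 0.1 keeps F small. The version named in this header reportedly offers no threshold and operates at 0.0, where F averages roughly 0.6N.

It follows that D ≈ N + 0.6N = 1.6N, and therefore **N ≈ 0.63 × D**.

The outlined area A, in µm², is unaffected, so density per 10,000 µm² is approximately 10,000 × 0.63 × D / A. An archived mean of 32 would thus become about 20. Without this conversion, implanted ears that had lost nothing would seem to be missing over a third of their neurons.

Since the images are gone, recounting at 0.1 is impossible. Convert only whole-cochlea means, and disclose the source, assumed threshold and multiplier. The multiplier has limited backing and varies between turns. To test it, run the old plug-in on comparable new images and divide blind manual totals by automated totals for identical areas.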